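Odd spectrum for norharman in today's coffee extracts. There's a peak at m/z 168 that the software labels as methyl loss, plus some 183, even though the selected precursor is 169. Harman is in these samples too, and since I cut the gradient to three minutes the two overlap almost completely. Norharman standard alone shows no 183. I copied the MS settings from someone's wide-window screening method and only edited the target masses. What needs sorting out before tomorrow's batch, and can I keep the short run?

Narrow the precursor isolation window, and you can probably keep the three minute run. The copied method is almost certainly letting coeluting harman (183.092) through with norharman (169.076). Harman loses a methyl radical to give 168.068, which explains the label, since methyl loss from 169 would appear at 154.

Set isolation to about 1 m/z, or unit resolution, for both targets, and check that the method is really in targeted MS/MS mode, with no inherited DIA or all-ion setting. Check the copied collision energy too, and aim for at least 12 points across each peak.

Before the batch, inject each standard alone, a mixture and a coffee extract. The 183 should vanish from the norharman spectrum. Some 168 may remain because norharman can lose a hydrogen atom to give the same formula, so use the 115 fragment from each precursor for quantification. Harman alone, at your highest expected level, should give negligible signal in the norharman channel. If it doesn't, lower the cone or fragmentor voltage and check the standard's purity.

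Coffee can cause considerable ion suppression on such a short gradient, so use labeled internal standards or standard addition. Only flatten the gradient around the pair if interference or poor sensitivity persists. Rerun today's samples if you quantified from fragments, because both compounds give 115.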